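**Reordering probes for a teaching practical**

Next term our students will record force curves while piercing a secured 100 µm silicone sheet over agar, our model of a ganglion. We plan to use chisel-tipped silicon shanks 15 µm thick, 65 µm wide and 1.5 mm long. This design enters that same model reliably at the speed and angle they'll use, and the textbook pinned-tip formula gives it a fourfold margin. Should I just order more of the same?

**Best answer**

Yes. Shanks this slender often buckle on the intact sheath of real, excised feline dorsal root ganglia despite a margin like yours, and that job calls for a much stiffer design. Your students only have to pierce secured silicone over agar, which this very design already does reliably under their conditions. Nothing in the practical depends on its entering tissue, so there is no reason to thicken it or add a test. Keep your calculation and reorder the same shanks.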